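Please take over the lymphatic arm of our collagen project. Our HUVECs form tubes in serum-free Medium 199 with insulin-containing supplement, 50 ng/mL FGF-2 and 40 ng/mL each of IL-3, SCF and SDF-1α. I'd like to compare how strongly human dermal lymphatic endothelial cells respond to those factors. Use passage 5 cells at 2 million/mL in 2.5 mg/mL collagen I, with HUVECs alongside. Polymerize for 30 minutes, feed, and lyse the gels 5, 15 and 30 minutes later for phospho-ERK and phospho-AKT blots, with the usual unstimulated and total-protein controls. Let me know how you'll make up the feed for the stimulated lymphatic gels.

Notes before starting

The obvious feed is the HUVEC recipe unchanged, since the question is how lymphatic cells respond to those same factors. Adding VEGF-C or serum might suit them better, but either would drive ERK and AKT and spoil the comparison. They hardly need extra survival support for one hour in collagen.

Insulin will raise phospho-AKT, possibly by different amounts in the two cell types. Still, it belongs to the background in which the tubes form, and each type has its own unstimulated control, so it stays. Ligand depletion looks unimportant too. FGF-2 at 50 ng/mL is about 3 nM, so a couple of millilitres supplies millions of molecules per cell for a few hundred thousand cells.

What bothers me is delivery. Proteins this size diffuse at roughly 100 µm² per second, travelling about 0.25 mm in five minutes and 0.6 mm in thirty. I haven't been given a gel thickness, but an ordinary microwell plug is 1 to 2 mm deep. That is harmless over days of tube formation, whereas at five minutes most cells would have seen almost nothing. I would risk blotting a weak, smeared response that mainly reports penetration. A stronger feed would overdose the surface, and mixing factors into the collagen would start signalling thirty minutes before my time zero.

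Thinning the gel addresses this directly. Spreading 100 µL across a 22 mm square coverslip gives a layer about 0.2 mm deep, which should be mostly equilibrated by five minutes. It holds 200,000 cells, enough for these blots, and dilutes a 2 mL feed by only five percent.

I'll cast both cell types that way. Each stimulated gel gets 2 mL of warm, gassed, serum-free Medium 199 with the usual supplement, 100 ng FGF-2 and 80 ng each of IL-3, SCF and SDF-1α. I'm reasonably sure the original concentrations will then give a fair comparison.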